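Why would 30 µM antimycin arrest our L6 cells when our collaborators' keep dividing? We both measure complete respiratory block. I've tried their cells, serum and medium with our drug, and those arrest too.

My best bet is your antimycin stock or its solvent, since that stayed constant through your swaps. Respiration is usually blocked well below 1 µM, so both labs would see a complete block even with very different preparations. The candidates, likeliest first, are these.

1. Your preparation has more off-target activity. Antimycin A is a mixture whose composition and impurities vary by lot, and a dilution error or precipitation could also change the delivered dose. Make fresh stock from their lot and lower the dose.
2. Your vehicle is inhibitory. Compare solvents and final percentages, use a fresh bottle and stay at or below 0.1%.
3. Your culture conditions differ. Cells that cannot respire quickly exhaust glucose and acidify the medium, so match seeding density, volume and feeding.

The quickest test is to run both stocks side by side on their cells in their medium, from 10 nM to 30 µM, with matched vehicles. Measure oxygen consumption and cell counts at 48 hours, and send them your stock too.

If only yours arrests, and only well above the blocking dose, the arrest isn't explained by respiratory inhibition alone. If both arrest only in your lab, look at handling. Should it remain unclear, try 1 µM myxothiazol, and add 1 mM pyruvate with 50 µg/mL uridine, which should largely rescue an on-target arrest.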